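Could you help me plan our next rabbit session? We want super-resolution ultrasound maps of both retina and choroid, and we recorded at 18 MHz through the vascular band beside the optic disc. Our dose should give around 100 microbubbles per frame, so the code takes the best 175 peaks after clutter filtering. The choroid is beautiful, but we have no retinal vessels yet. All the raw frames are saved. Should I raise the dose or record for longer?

Before booking another animal, rerun those frames without the 175-peak restriction, altering nothing else. Even a restriction above your bubble estimate can hide the entire retina, probably because brighter clutter and noise take the spare slots. If branching vessels emerge more clearly than the vitreous speckle, processing caused the gap.

Don't quantify that image, since it will contain false detections. Instead, register the frames, remove residual tissue, subtract the vitreous intensity standard deviation and separate flow directions. Then localize without the restriction and track. Revisit acquisition if the retina remains missing after you have checked filter losses.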